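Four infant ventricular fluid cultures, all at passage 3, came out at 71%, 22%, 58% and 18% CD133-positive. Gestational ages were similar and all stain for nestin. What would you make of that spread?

My best bet is a real difference in cell composition, though I'd rule out the assay first. Each sample captures a different mix of germinal zone cells, and three passages can amplify that. Nestin doesn't settle it, because committed progenitors, reactive astrocytes and some mesenchymal cells also express it. Four cultures are too few to establish separate high and low groups.

If these came from washouts for preterm haemorrhage, check which fluid each culture started from. The bloody CSF drawn before irrigation tends to give much higher CD133 at passage 3 than the washings. Donors vary widely too, but if your low two were washings or pooled fluid, culture the first draw on its own in future.

CD133 also shifts with confluence, cell cycle and dissociation. Run all four together at similar density, using the same brief Accutase treatment and antibody clone, with a viability dye and a fluorescence-minus-one control. Look at the histograms, since a dim continuous population gives very different percentages with small gate movements.

If the spread holds, add CD45 for blood cells, and stain for SOX2, GFAP, OLIG2 and doublecortin. Mostly SOX2-positive, dividing cells suggest usable progenitors despite low CD133. Flat, SOX2-negative cells suggest overgrowth by another population, in which case return to an earlier passage or sort for CD133. Also compare days since the bleed and time to plating.

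I'd keep and bank all four. Judge them on growth, secondary sphere formation and differentiation into neurons and glia, and repeat CD133 at passage 5 to see whether the low ones are stable or declining.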